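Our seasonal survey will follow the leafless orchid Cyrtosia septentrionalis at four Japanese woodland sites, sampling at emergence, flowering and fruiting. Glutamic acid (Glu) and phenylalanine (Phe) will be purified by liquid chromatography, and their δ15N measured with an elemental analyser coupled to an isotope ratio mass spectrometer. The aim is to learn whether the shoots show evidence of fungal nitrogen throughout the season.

At every visit, fungus-free shoot tissue and several autotrophs will be collected from replicated 2 × 2 m plots. For each amino acid, the outcome will be ε = orchid δ15N − mean autotroph δ15N for that plot and date.

Trophic position is unsuitable on any instrument. Wholly fungus-fed plants are enriched by around 10‰ in Glu and Phe alike, so an equation built on their difference makes them look self-feeding.

Stages will be analysed separately, as fruiting stalks can run about 4‰ above emerging ones. Organs will be matched where practical, although the advantage is unconfirmed. Bulk δ13C, δ15N and nitrogen concentration will provide context.

Clear excess over reference scatter in both compounds will count as consistent with fungal nitrogen, in whatever form it arrived. A slight or single-compound excess will prompt replication with matched tissue. No excess will count as no support, without ruling out diluted input. A seasonal rise will not be read as growing dependence. We will present εGlu and εPhe as two separate time series.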